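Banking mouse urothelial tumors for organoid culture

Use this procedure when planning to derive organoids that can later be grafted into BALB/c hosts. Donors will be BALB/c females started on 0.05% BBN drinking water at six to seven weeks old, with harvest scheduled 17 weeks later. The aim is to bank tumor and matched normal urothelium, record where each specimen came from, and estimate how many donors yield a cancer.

1. Decide which organ the bank should represent before ordering donors. Japan SLC BALB/c females on Oriental Yeast MF yield mainly invasive renal pelvis or ureter carcinoma. Upward of four in five evaluable donors have upper tract cancer, whereas fewer than one in five have bladder cancer. Taking only bladders throws away most tumors. For a bladder bank, choose C57BL/6J males and matching hosts.

2. Specify the feed and allow no substitutions. Upper tract donors should stay on standard chow. Starting purified AIN-93G without added alanine a week before BBN all but abolishes those tumors at 17 weeks, although just under half the mice get bladder cancer. How the diet does this remains unresolved.

3. Begin with a small batch, charting body weight and water consumption. The site preference cannot be assumed for another breeder, animal house, chow or dose. Allow for unexpected deaths in as many as a third.

4. Bring the harvest forward for any declining donor. These females become severely underweight while drinking normally, most likely from the upper tract cancer, so discarding them as toxicity losses risks wasting the material you want.

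5. Remove the kidneys, ureters and bladder together. Take small culture samples, label them by site and side, and section both pelves, the whole of both ureters and the bladder. Disease is frequently unilateral, so one clean side says little about the other. Never bank ureter as normal without histology.

6. Send donors found dead for the same sections, since omitting them can bias the yield estimate. With T confirmed tumor-bearing mice, U unexaminable mice and N mice in total, record incidence as T/N to (T + U)/N.

7. Review the first batch before expanding. Healthy donors without upper tract tumors call for a check of diet, source and BBN intake. Sick donors without them call for another diagnosis. If sick donors have invasive upper tract carcinoma, scale up and catalog the resulting lines as upper tract cancer.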